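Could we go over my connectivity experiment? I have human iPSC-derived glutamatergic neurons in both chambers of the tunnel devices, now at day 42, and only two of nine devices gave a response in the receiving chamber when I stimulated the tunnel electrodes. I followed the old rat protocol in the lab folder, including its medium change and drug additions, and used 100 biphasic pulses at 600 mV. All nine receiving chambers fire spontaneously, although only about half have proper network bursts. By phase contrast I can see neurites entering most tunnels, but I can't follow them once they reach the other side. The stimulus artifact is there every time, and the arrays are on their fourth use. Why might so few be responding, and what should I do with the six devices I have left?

My best bet is that few axons have formed working synapses across the devices yet. Day 42 is early for many human iPSC neurons, especially without astrocytes, and your patchy bursting fits that. First, though, check which drugs the rat protocol adds. TTX, even on the source side against a counterflow, can block the tunnel axons you stimulate while the receiving chamber keeps firing normally. CNQX, NBQX or kynurenate reaching the receiving side would block transmission.

I'd test two devices in this order and keep four growing.

1. Rule out the protocol by recording in their own medium, without drugs, about a day after feeding. A full medium change alone can suppress activity for hours. If responses appear, reintroduce the steps individually. If the protocol silences the source with TTX, use CPP plus CNQX there instead, starting at 50 µM each, as these block excitatory synapses but leave axons excitable. Keep the receiving level about 2 mm higher to limit leakage, and check that source bursts stop while receiving responses persist.

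2. Look for spontaneous spikes on the tunnel electrodes. Consistent delays along a tunnel show conduction and its direction, which matters because your neurites could come from either chamber. Choose active tunnels carrying spikes towards the receiving side.

3. Check that stimulation recruits axons, which an artifact doesn't prove. Reused electrodes can have higher impedance and deliver less current at 600 mV, so measure them and choose the best. Try 400, 600 and 800 mV at 200 µs per phase, within the manufacturer's limits, with 30 pulses each, ten seconds apart to limit depression. Look for time-locked spikes further along the tunnel.

4. If tunnel spikes are evoked but the chamber doesn't follow, suspect immature synapses or poor outgrowth. Plot post-stimulus histograms over about 5 to 200 ms to reveal weak responses. Do this for your nine existing recordings too, and see whether the two responders were among those bursting.

Test the other four at days 56 to 70, ideally once both chambers burst. A gradual switch to BrainPhys may help if you aren't using it. Finish by confirming that responses disappear with 10 µM NBQX and 50 µM D-AP5 in the receiving chamber.

If they still fail, stain for tau and synapsin. For the next batch, use fresh arrays, add astrocytes and label one side with GFP so you can follow crossing axons.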